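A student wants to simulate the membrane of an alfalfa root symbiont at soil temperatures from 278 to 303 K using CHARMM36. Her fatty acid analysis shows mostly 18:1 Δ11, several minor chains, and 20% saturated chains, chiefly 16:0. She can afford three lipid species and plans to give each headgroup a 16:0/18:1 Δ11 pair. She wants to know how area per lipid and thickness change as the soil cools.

**What will her plan distort?**

The bilayer may become too ordered, especially when cold. Saturation rises to 50%, and the chain variety that loosens packing disappears.

**Which chains should she use?**

She should restore 20% saturation by including lipids with no saturated chain. She should also replace Δ11 with non-native 18:1 Δ9, whose more central kink disrupts packing and can offset the lost variety.

**Can she assume this works?**

No, because results are mixed across laboratories. She should check area, thickness and tail order against a full-composition simulation at several temperatures, including 278 K.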